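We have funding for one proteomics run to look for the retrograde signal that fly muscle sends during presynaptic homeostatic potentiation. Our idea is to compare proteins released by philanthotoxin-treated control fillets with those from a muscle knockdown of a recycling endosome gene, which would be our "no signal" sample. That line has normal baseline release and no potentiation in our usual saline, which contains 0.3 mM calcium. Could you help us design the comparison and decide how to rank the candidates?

Your ranking would depend on the knockdown sending no signal, and the recordings don't yet show that. Muscle knockdowns of some endosomal genes abolish potentiation at 0.3 mM calcium yet compensate at 1.5 mM, and a normal baseline doesn't rule this out. If yours behaves that way, the inducing signal could be in both samples, and you would discard it as background. Settle this before booking the run.

1. Most importantly, record at 1.5 mM calcium from control and knockdown larvae, each with and without toxin. Leave magnesium alone. Use two-electrode voltage clamp, as large voltage responses add nonlinearly and can conceal a shortfall.

2. Obtain quantal content from mean evoked current divided by mean miniature current. Judge each treated group against its own untreated genotype at that concentration. A fully compensating synapse releases twice as many quanta when miniatures halve. Look for reduced baseline release, which low calcium may have hidden.

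3. If potentiation reappears, fill in 0.5, 0.7 and 1.0 mM, since the change can be sharp.

4. Expose fillets to toxin at 0.3 mM, exchange the bath for 1.5 mM and record straight away, because induction needs only seconds to minutes. Full compensation suggests the signal was sent in low calcium.

5. Put the knockdown into a GluRIIA mutant, where induction occurs during larval life. Potentiation that shows only in high recording calcium again implicates expression.

If compensation returns and the exchange supports intact induction, drop this line as your negative sample. It remains useful for asking how potentiation normally withstands low calcium. If it fails everywhere while controls compensate, it is a better candidate, but the failing stage is still unknown. You could then prioritize proteins that rise with toxin only in controls, treating them as leads to validate.

Recovery is known from a single pathway and is unexplained, while other mutants stay blocked, so I can't predict your result.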